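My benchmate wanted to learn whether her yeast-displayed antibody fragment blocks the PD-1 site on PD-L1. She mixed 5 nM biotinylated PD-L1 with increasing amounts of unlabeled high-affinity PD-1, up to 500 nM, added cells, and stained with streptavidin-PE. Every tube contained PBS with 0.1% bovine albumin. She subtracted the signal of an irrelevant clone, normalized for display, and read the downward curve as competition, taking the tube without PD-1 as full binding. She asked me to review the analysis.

Her analysis is appropriate. With this kind of staining, I would question a flat baseline if albumin were being raised toward its plasma concentration. At several hundred micromolar, it can make cells that bind target brighter while an irrelevant clone stays unchanged. An independent binder of that target then has to accompany the series to show what no competition looks like.

Her buffer, however, holds only about 15 µM albumin, and the amount is identical in all tubes, including the one defining full binding. The only ingredient that varies is a submicromolar competitor. Albumin therefore gives her no reason to add a reference clone or correct the slope.

She should plot the percentage of binding remaining against PD-1 concentration, fit an ordinary inhibition curve, and report the midpoint with its uncertainty and the PD-L1 concentration used. The conclusion should be that the fragment and PD-1 compete for PD-L1. That is consistent with overlapping sites, although competition alone cannot distinguish a shared epitope from steric or conformational interference.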